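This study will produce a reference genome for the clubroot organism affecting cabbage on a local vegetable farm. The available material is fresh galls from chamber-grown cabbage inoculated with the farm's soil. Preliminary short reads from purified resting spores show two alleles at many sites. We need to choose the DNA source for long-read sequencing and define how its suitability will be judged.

Assembling the bulk spores could stitch several genotypes into a genome that belongs to none. We will instead found each candidate isolate from one washed, intact host cell. Its thousands of spores usually give nearly pure progeny and infect far more dependably than one spore. Cabbage is untested, so we will first propagate on susceptible canola for about five weeks at 20°C, reserving parental tissue.

Chopped mature galls will be gently shaken in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature. Undivided, non-leaking cells will be rinsed free of loose spores, then individually vortexed gently with beads in 100 µL of water for about 12 minutes. Each will inoculate three six-day-old susceptible seedlings, harvested after five weeks.

Following marker screening, parent and isolates will be sequenced to at least 40× and filtered identically (depth at least 10, minor-allele frequency at least 5%). Heterogeneity equals mixed SNPs divided by called SNPs. An isolate scoring about 1% or less will be assembled and described as nearly pure.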